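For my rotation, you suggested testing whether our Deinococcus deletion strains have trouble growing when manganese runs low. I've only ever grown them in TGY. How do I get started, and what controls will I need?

Start with a wild-type pilot to find conditions where manganese limits growth. I'd use a published defined medium for your species, leaving out the manganese, because TGY brings its own. Treat the phosphate, amino acids and carbon source with Chelex (about 10 g per litre for a few hours), remove the resin, check the pH and filter-sterilize. Then add vitamins, magnesium, calcium and the other trace metals, keeping iron and zinc separate. Use ultrapure water and plasticware throughout.

Wash TGY-grown cells twice and passage them once or twice without manganese, since Deinococcus stores a lot. Leave out iron and zinc too, or add only the minimum needed for growth. Inoculate this medium at an OD600 of 0.02 with 0, 0.01, 0.05, 0.25, 1 and 5 µM MnCl2, and shake at 30 °C for three to five days. Mix well before reading, as the cells clump.

Then test the mutants at a level that modestly slows wild type, using three independent cultures. Even 1 µM iron can hide a mutant's need for manganese in some bacteria. That may not hold for Deinococcus, so also run them with iron and zinc restored, singly and together. Include the parent, uninoculated blanks, every strain with 5 µM manganese and, if available, a known manganese uptake mutant. You want a defect that is worse than the parent's and disappears with manganese. Complement any hits. Keep those that iron also rescues, and check their specificity by seeing whether impaired manganese uptake worsens the defect.

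If growth is poor even with manganese, try Chelex-treated TGY with the other metals restored, again keeping iron low. Before any of this, confirm by PCR that each deletion is complete, because Deinococcus carries multiple genome copies.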